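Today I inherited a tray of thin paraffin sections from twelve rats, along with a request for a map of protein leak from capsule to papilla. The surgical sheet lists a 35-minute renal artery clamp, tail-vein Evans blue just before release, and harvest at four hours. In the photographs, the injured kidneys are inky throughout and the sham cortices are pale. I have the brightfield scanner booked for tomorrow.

My instinct is to trace the blue, but what would I be tracing? On these slides it marks blood that entered vessels after injection. Dye that leaked may not show at all, however inky the organ was. I could end up drawing reperfusion and calling it leak.

So I need an albumin immunostain first. I will tally the fraction of tubules with stained lumens or diffuse cytoplasmic staining in each zone, skipping vessels and tiny uptake droplets. The photographs will confirm overall leak, and tomorrow's unstained scans will show where blood returned.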